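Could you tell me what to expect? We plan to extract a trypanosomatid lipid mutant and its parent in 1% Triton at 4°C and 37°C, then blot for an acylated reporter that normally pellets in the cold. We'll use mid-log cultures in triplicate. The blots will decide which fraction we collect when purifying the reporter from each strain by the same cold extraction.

This resembles comparisons in which an easily passed test conceals a partial defect, as when bacteria with impaired flagella settle normally in saline. Cold Triton can likewise leave a weakly associated protein insoluble, while warmth releases it from both strains. That misleads anyone who reads matching blots as equally strong association.

You, however, need only know where the reporter goes under your purification conditions. A weakly held protein that pellets is still in the pellet. Expect cold insolubility and warm solubility in the parent, and quite possibly in the mutant too. Run the extraction as planned, and collect whichever cold fraction holds the reporter.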